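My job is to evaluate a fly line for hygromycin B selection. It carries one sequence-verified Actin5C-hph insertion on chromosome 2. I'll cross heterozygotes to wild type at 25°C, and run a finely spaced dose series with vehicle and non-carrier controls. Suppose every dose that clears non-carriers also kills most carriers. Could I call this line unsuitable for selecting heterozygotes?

This resembles condemning a gene without ever activating it. For that mistake to be possible, there must be an inducible promoter with capacity held in reserve. Hsp70-hph has one: its resting output can fail, probably by being too low, even where G418, puromycin and blasticidin markers cope. With that cassette I'd calibrate dose alongside 30-minute shocks at 37°C on days 1, 3, 5 and 7, separately for each site.

But my promoter is Actin5C, which is constitutive. There is no heat-inducible reserve to call on, so the planned series already tests the protection that this line offers. I'll run it at 25°C without a heated arm. If no dose separates carriers from non-carriers, I'll report this insertion as unsuitable for heterozygote selection and choose another line.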